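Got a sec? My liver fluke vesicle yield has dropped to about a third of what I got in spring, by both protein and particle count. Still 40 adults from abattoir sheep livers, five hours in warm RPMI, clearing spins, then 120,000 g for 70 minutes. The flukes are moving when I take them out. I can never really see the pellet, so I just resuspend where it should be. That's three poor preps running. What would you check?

My best bet is that you're losing the pellet. An invisible one is normal at this scale, but it can slip away during decanting or stay stuck to the wall. Mark its expected position, unload promptly, and pipette off the supernatant, leaving about 100 µL. Soak on ice for 30 minutes, then rinse that area repeatedly into a low-binding tube.

If your handling hasn't changed since spring, I'd consider these next:

- The spin may be less efficient. Check the rotor, tubes, fill volume and g versus rpm setting, and adjust the time for any change in k-factor.
- The flukes may be releasing less, since movement only shows they're alive. Compare size, gut contents and time since slaughter with spring, and ask about recent drenching. Transport them warm and keep the medium at 37°C and around pH 7.4.
- Clearing may be removing vesicles, especially if you've added a filter or increased the speed. Restore the spring settings.

Next prep, count particles in the cleared medium, final supernatant and resuspended pellet, comparing totals. Plenty going in but little recovered points to the spin or resuspension. Little going in points to the flukes or clearing, which a sample taken after the first slow spin will help separate.

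Keep the supernatant and respin it for two hours. If recovery stays poor, switch to 100 kDa ultrafiltration followed by size exclusion.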